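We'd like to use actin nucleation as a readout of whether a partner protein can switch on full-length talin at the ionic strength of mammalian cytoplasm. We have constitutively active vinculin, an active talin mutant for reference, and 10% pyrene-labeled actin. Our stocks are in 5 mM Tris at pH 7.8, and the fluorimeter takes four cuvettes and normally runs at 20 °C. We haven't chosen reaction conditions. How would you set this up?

The tempting route is to add KCl to what you have. That would move one property of the solution to its value in life and strand the others. If those properties have opposing effects, the halfway mixture may support less activity than either the original buffer or the fully matched one.

Added salt screens the electrostatic binding on which your readout relies. Body temperature and neutral pH encourage actin assembly, which probably makes up for this by offering more nuclei to stabilize. Without them, your partner protein could open talin perfectly and still appear to do nothing.

So choose salt, temperature and pH as a set. Even fully activated talin and vinculin give no detectable nucleation in 75 mM KCl at 20 °C and pH 7.8, though they give plenty in 100 mM at 37 °C and pH 7.0. Use the latter, with 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. Tris falls about 0.03 pH units per degree of warming, so adjust it warm or substitute MOPS.

Try actin alone at 1.5–2.5 µM to find a measurable lag. Then, with vinculin present, compare talin with and without the partner, the partner without talin, and your reference mutant. Repeat that panel at 25 mM KCl, pH 7.8 and 20 °C, where the reference pair must work before you trust any negative.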